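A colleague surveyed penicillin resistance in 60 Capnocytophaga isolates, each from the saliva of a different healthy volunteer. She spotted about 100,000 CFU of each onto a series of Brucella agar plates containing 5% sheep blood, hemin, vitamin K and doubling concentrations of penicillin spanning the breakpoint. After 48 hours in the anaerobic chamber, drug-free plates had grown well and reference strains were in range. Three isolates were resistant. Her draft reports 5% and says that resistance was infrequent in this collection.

A low penicillin resistance rate in Capnocytophaga deserves a look at how the MICs were obtained. When they come from gradient strips, they tend to run low, and a sizeable share of resistant isolates can be labelled susceptible. The susceptible isolates then need retesting by agar dilution before anyone calls resistance infrequent.

Here, however, the penicillin was in the agar at doubling concentrations. Her measurements already come from agar dilution, the reference method, so there is no strip bias to investigate. The medium, inoculum and incubation were appropriate, and the controls behaved properly. Her 57 susceptible results need no second method, and the draft needs no warning about undercounting.

She should go ahead with the ordinary calculation, dividing resistant isolates by isolates tested and adding a binomial confidence interval. Three of 60 is 5%, with a 95% Wilson interval of about 2% to 14%. With that interval and the breakpoint stated, her description of the collection can stand.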